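## Measured glycan occupancy depends on purification, even far from the epitope

Measured glycan occupancy, the share of molecules carrying a glycan at a given site, depends on how the protein was purified. Soluble HIV-1 Env trimer (BG505 SOSIP) captured with the antibody PGT145 shows more than 20% higher occupancy at a few sites than trimer purified by tag capture and size exclusion. The antibody binds the apex, yet the affected sites include N611 and N618 in gp41, far away, as well as N190 and N197. Most other sites agree, so an average hides the gap.

The usual approach is to analyze antibody-purified protein and trust the sites distant from the epitope. That risks calling a site nearly full when another preparation would show substantial vacancy. Be alert whenever your capture antibody depends on glycans or conformation and your conclusion concerns what the cells secrete.

## Why the two routes disagree

The likely explanation is that the antibody captures a more fully glycosylated subset of trimers. Missing glycans at distant sites possibly accompany folding defects that weaken binding. Alternatively, the tag route could read low because poorly glycosylated monomers or dimers carry over into its trimer peak.

## Compare with tag capture and size exclusion

A workable route that does not rely on glycans is to capture His-tagged protein on Ni-NTA resin and collect the trimer peak by size exclusion. The second step is needed because the tag also captures monomers and dimers. This gives a reasonable estimate for secreted trimer, though it is not known to be more accurate than antibody capture.

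To check your protein, split one harvest between the two routes and compare occupancy site by site, including sites far from the epitope. If they agree within measurement error, use either route. If a gap repeats in a second harvest, report both values, labeled by route.

## Other antibodies and glycoproteins

The effect is established for this one construct and antibody in one type of producer cell. Whether it occurs with other strains, proteins, cells or antibodies, including those that depend only on conformation or only on glycans, is uncertain. Run the comparison in those settings, without assuming agreement or borrowing these sites or a fixed correction.

## Which occupancy to report

If the antibody-purified material is what you will use, measure it and report its occupancy with the route named. If you want to describe all secreted trimer, measure material purified by tag capture and size exclusion alongside it before calling any site fully occupied.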